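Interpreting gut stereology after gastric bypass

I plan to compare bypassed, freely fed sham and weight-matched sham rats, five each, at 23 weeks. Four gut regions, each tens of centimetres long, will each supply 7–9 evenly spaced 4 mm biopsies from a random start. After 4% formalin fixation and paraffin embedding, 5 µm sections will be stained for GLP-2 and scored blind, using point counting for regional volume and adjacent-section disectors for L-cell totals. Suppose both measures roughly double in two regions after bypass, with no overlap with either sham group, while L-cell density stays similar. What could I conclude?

You could conclude that bypass roughly doubles tissue volume and the number of GLP-2-positive L-cells in those two regions, and that weight loss alone does not explain it. Similar density means that L-cells increased in step with the tissue, without selective enrichment.

The weight-matched shams separate the surgery from reduced body weight, systematic random sampling represents each whole region, and disectors count cells regardless of size. Complete separation of five rats from five gives a two-sided rank-test p of about 0.008 per comparison. Paraffin does shrink tissue, but all groups share the processing, and sham tissue would implausibly have to retain only half as much of its volume to fake the doubling.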